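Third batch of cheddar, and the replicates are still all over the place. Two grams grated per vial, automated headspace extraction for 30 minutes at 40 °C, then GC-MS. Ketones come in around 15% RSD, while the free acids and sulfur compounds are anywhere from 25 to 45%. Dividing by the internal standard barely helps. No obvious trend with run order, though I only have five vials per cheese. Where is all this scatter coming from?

My best bet is variation in the cheese itself, compounded by an internal standard that doesn't track your analytes. In order of likelihood:

1. The portions differ. Fat, moisture and pH vary across a block, and shred size changes release. Freeze 50 g in liquid nitrogen, grind, mix and weigh it cold.

2. The standard doesn't match or mix in. Use labeled analogues for each class, such as deuterated butyric acid and dimethyl sulfide, and equilibrate the sealed, spiked vials overnight in the fridge.

3. Acid release depends on pH. Slurry 2 g with 4 mL of saturated brine, adjusted to a final pH of 2 to 3. Run these separately from the sulfur vials.

4. Sulfur compounds escape or oxidize. Cap each vial immediately and keep the queue chilled. Five vials can easily hide a time trend.

To separate these, run six vials each of grated cheese, ground cheese and standards in acidified brine, in random order, with 20 minutes of incubation before extraction. If grinding tightens the raw areas, it was sampling. If only the ratios stay noisy, it's the internal standard. If the brine standards scatter too, check the sorbent, liner and acid carryover.

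Should the acids stay above 20%, switch them to solvent extraction and an FFAP column. For small sulfur peaks, use SIM to reduce integration noise.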